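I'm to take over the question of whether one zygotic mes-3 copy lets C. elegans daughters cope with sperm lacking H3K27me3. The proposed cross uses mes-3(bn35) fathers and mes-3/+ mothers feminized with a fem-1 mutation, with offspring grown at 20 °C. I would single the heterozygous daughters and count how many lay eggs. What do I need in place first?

I must set up the positive control: mes-3/+; fem-2(ts) mothers, feminized by growing at 24 °C, mated to first-generation mes-3 homozygotes, with progeny kept at 15 °C. That makes even heterozygous daughters mostly sterile, while matching daughters of heterozygous males are mostly fertile.

The reported requirement is for both maternal mutations, so egg-laying daughters in our version could reflect different mothers or warmer plates. I couldn't simply credit their good copy.

I'll match both strains for temperatures and mating age, and adopt fem-1 only if it gives high sterility with homozygous sires and low sterility with heterozygous ones.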